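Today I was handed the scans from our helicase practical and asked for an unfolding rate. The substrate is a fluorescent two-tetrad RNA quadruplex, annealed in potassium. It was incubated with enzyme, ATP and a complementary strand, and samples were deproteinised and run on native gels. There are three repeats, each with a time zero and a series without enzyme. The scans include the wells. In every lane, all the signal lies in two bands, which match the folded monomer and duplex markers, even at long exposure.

Trapped duplex looks the same whichever folded species it came from. That matters when potassium annealing produces an intermolecular quadruplex alongside the intramolecular one, because a helicase can make duplex from the former while leaving the latter intact. I would then expect a third, slower band, even without enzyme, and would have to follow each species separately.

These lanes hold only monomer and duplex, from time zero onward, with nothing in the wells. There is no other pool to feed the product, so the duplex fraction gained is the monomer fraction lost. The ordinary calculation is right.

I will subtract background and calculate d = D/(D + M) for each lane, where D is the duplex intensity and M is the monomer intensity. Next I will plot d against time with and without enzyme, and check across the repeats that the enzyme adds to what the trap does alone. I will fit each rising curve to d(t) = c − A·exp(−kt) and report the mean k and its spread. I will call it an apparent rate, since RNA that refolds before capture goes unseen.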